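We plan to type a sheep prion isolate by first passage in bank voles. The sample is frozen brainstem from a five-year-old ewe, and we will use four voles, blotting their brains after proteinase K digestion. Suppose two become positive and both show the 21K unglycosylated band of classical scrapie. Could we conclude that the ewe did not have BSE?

Best answer: Your conclusion would rest on one identifying feature, read in a different animal from the one you want to diagnose. Such features often turn out to be shared once the setting changes. A fluorescent label for zebrafish pacemaker cells, for instance, also lights the heart's covering cells, which in one double mutant imitate a pacemaker that is missing.

Your 21K band could likewise make BSE pass for scrapie. Reference goat BSE gives 21K in something like half of positive voles, on limited evidence. Sheep BSE can also give 21K in individual voles, so your result would leave BSE open.

Don't assume another host will behave uniformly, since even mouse lines with identical prion protein differ. Compare one homogenate in ovine ARQ, ovine VRQ and bovine PrP mice, alongside sheep BSE and scrapie references. Goat BSE transmits least efficiently in VRQ mice, and your references should show whether that carries over. Type each brain separately, and exclude BSE only if both the profile and the blots support scrapie.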